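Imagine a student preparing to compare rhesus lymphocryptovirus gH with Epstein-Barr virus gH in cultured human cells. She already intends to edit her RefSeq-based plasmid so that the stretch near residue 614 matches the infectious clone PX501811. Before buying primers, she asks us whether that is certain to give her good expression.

No, but it is the right first move. The two sequences really do differ there, by a little in-frame replacement, and the RefSeq form reportedly yields far less from mammalian constructs. That stretch is the likely culprit, although other features of the constructs could play a part. Even a successful edit might not bring her level with Epstein-Barr virus gH. So we tell her to buy the primers, alter that stretch alone, and run the edited plasmid beside its parent with the same vector, tag and supply of gL.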